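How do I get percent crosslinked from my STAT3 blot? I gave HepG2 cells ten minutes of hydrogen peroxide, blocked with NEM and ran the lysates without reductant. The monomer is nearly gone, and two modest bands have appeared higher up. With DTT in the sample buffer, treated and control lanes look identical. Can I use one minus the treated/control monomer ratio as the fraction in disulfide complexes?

Best answer: That could greatly overestimate it. Oxidized protein can stay at monomer size yet escape the antibody. DTT both restores its detection and breaks complexes, so your rescue cannot distinguish the two.

Separate first and reduce afterwards, on a diagonal gel. Excise a non-reducing lane, soak it in 500 mM DTT at 65 °C for 15 minutes, run it across a second, reducing gel, and blot. At monomer height, measure the diagonal spot (D) and the summed spots released from larger species (C), all unsaturated. Roughly C/(C + D) was complexed.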